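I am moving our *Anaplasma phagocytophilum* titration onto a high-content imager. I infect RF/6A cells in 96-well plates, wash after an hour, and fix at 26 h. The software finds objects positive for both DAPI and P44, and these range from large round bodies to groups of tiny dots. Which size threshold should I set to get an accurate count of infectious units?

Add chloramphenicol (34 µg/ml) to a new plate 16 h after infection, and leave it there until you fix. Vacuoles start expelling their bacteria at around 18 h, so your tiny dots are probably secondary infections. A threshold can exclude those, but it cannot recover primary vacuoles that have emptied, and your titer may be roughly fourfold low. Chloramphenicol prevents that exit by halting bacterial translation. Timing may differ with your strain, so check that the treated vacuoles are full and perinuclear and that the clustered dots are gone.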